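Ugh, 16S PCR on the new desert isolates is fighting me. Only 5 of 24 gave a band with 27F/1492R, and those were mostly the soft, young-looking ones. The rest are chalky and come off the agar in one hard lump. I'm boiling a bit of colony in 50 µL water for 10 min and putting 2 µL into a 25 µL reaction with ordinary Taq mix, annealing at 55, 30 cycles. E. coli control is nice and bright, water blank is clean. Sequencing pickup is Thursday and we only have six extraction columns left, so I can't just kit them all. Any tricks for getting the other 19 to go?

Poor lysis is my best bet, since chalky, sporulating actinomycetes resist boiling. High GC content and inhibitors from excess colony or agar come next.

1. Take a pinhead of growth from the young edge, avoiding agar. Grind it with a micropestle in 50 µL TE, or vortex hard with glass beads for 3 to 5 minutes.
2. Heat at 95 °C for 10 minutes, spin for 2 minutes and use 1 µL of supernatant.
3. Add 5% DMSO (1.25 µL per reaction), or 1 M betaine, to help melt the DNA.
4. Run 95 °C for 5 minutes, then 35 cycles of 95 °C for 30 seconds, 55 °C for 30 seconds and 72 °C for 90 seconds.

Try four failures today, neat and diluted 1:10, with a previous positive and a blank. Also spike a reaction containing each neat lysate with E. coli template. If the spike fails or only the dilution works, you have inhibition, so dilute. If only the spiked reaction works, lysis probably needs more effort. Then run the rest with whichever works.

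Start all 19 in tryptic soy or ISP2 broth now as backup, because one to three days of shaking at 28 °C usually gives soft mycelium that lyses more easily. Save the columns for the final holdouts, bead beating or treating with lysozyme first.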